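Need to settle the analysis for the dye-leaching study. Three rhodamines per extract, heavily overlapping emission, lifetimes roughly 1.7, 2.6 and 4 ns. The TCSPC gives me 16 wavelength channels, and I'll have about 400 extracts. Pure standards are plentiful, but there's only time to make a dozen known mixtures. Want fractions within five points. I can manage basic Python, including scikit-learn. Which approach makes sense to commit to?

I'd start with linear unmixing against measured standards, using the full wavelength-by-time histogram, and commit once it passes your known mixtures. With three known dyes the signals add, so your dozen mixtures can go toward validation. Five points is realistic if the dyes behave the same in extracts as in standards.

- Record each pure dye at known concentration in the extraction solvent, along with a blank extract. Keep absorbance below 0.05, use magic-angle polarisation, and hold the temperature steady, since rhodamine B's lifetime is particularly sensitive to it.

- Collect a few million photons per reference and start with about 500,000 per extract, counting at no more than 1 to 2% of the laser repetition rate.

- Flatten each histogram and fit with scipy.optimize.nnls, using the three dyes, the blank and a constant background as columns. Refit two or three times, dividing the data and columns by the square root of the predicted counts, floored at one, to approximate Poisson weighting.

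- Scale the references to counts per second per micromolar, and the extracts to counts per second, at the same excitation power. The coefficients then give concentrations, whereas unit-area references would give photon fractions.

- Make the mixtures in blank extract, using three binaries, six ternaries including some with a 5 to 10% component, and three held back for a final test. Watch the 2.6 ns dye, because a blend of the other two can mimic it.

If one dye is consistently high or another vanishes, the fit may be reading small spectral mismatches as composition. Try making decay shape decide instead: sum background-subtracted standards in random proportions, then drop dim channels with one fixed mask, scale each channel's decay to its own peak, and train an MLPRegressor. Process real samples identically. This may not help on your setup, so keep whichever method does better on the known mixtures.

Before running all 400, spike a few real extracts with known amounts and check the recovery. Then remeasure the standards each session, rerun one control mixture every 20 or so samples, and flag fits with structured residuals.

If timing drifts, add a shared time shift to the fit. If the extracts change the lifetimes, dilute them further or switch to a global reconvolution fit with tightly bounded lifetimes. Partial least squares in scikit-learn is another reasonable fallback for a consistent bias, while badly variable extracts are better handled by HPLC with fluorescence detection.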